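On first skim I blamed poor tumour-marker detection in surgical microscopes on dim fluorescence. But leaked lamp light can make the spectral background rise, and a fit that permits only a falling one pushes this light elsewhere, probably understating weak signals. Any wrongly imposed shape can pass its error to the quantities being estimated.

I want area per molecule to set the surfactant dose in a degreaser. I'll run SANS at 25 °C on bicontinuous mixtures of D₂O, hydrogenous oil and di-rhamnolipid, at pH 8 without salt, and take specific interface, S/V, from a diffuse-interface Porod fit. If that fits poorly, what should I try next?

My imposed shape is a single blurred step, and my leaked light is extra high-q scattering, probably from the headgroups. It lowers roughness t and inflates S/V, so I would underdose. Unlike the microscopists, I have no tested term to add.

Salt-free, deprotonated di-rhamnolipid may have no Porod region at all, so I won't narrow the window. I'll constrain the background and plot q⁴exp(q²t²)I. With peak period d and oil fraction φ, I'll also see whether (d/2)(S/V)/[φ(1−φ)] exceeds the usual 6–7. A plateau would permit apparent values only. If a shoulder survives plausible backgrounds and t values, I'll withhold both and start dosing from S/V ≈ 14φ(1−φ)/d, marked as model-dependent.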